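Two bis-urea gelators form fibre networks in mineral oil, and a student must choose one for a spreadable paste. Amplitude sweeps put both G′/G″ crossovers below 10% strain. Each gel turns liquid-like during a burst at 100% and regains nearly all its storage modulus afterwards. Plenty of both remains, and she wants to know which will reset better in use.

**1. Has she shown that both gels will heal after spreading?**

No. Spreading goes far beyond 100% strain, and G″ can exceed G′ without the network being destroyed. Moderate yielding probably leaves fibres able to reconnect, whereas severe breakage is hard to repair. Nearly complete recovery can give way to roughly a tenth at several hundred percent.

**2. What should she measure next?**

She should record a fresh sample's baseline, G′₀, at 1 Hz and a strain linear for both gels. She then applies 100%, 200% and so on to 700%, each for 3 minutes followed by 30 minutes at the baseline strain. Because damage accumulates, she also needs fresh samples at 100% and 700%, with identical timings.

**3. How should she choose?**

She should calculate 100 × recovered G′ / G′₀, report both amplitudes with their durations, and favour the better survivor of severe strain. Slip can mimic damage, so low values need confirming with roughened plates. The 700% ceiling rests on little evidence, and her own series will show where these gels fail, if they do.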